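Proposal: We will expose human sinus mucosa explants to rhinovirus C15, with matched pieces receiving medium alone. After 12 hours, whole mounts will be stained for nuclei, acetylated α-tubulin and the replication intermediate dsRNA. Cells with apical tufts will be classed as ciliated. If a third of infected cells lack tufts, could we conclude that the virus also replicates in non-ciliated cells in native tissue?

Review: Most readers will worry about leftover inoculum stuck to the surface, but you are detecting a replication intermediate inside cells, which answers that objection.

My concern is that cell type is read from a feature that the exposure could dismantle. Cells under strain often cease to show their identifying marks, so those most affected drop out of their own category. After high-dose gene delivery, for example, some sensory neurons with the brightest reporter lose the counterstain used to recognise neurons, possibly because overexpression disrupts protein synthesis. Counting by that stain understates delivery.

Your tuft is the counterstain, and your infected cells are the overloaded neurons. You could underestimate ciliated infection and announce a second target population that consists of damaged members of the first.

In airway cultures, rhinovirus C can disperse apical acetylated α-tubulin by 12 hours while cells remain positive for the ciliated-lineage factor FOXJ1. Not every laboratory finds this, and explants need their own check. Please add FOXJ1, set its threshold on the unexposed pieces, and trace each dsRNA signal to its own nucleus. Confirm that tufted infected cells retain FOXJ1, and ask whether infection raises the proportion of FOXJ1-positive cells without tufts. Then assign identity by FOXJ1, record cilia separately, and reserve "non-ciliated" for cells lacking both.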